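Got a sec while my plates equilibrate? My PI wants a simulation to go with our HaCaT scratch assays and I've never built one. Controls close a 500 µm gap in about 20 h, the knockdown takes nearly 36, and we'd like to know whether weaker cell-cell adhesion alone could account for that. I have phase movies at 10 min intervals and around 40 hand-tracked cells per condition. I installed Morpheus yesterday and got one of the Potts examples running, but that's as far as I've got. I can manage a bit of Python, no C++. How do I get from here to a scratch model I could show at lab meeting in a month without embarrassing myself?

Stay with Morpheus; a month is enough. Adapt your example into two sheets flanking a 500 µm gap, with area and perimeter constraints, contact energies, PersistentMotion and ConnectivityConstraint. Without that last one, propelled cells can fragment and slip through their neighbours, inflating speed in the sheet. Colour cells individually to check they stay whole. Include division unless you blocked it.

Spend two weeks building and fitting the control: take cell area from your movies, match tracked speed and persistence, then check for closure near 20 h. If it lags, bias edge cells towards the gap.

In week three, weaken only adhesion by raising cell-cell contact energy towards twice the cell-medium value, running ten seeds per setting. Keep week four for figures.

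Ask whether any setting gives both 36 h closure and your knockdown tracks, and compare against reducing motility alone. A match shows adhesion could suffice. Check your tracks first: slower cells suggest motility, while normal speed with more wandering better fits adhesion.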